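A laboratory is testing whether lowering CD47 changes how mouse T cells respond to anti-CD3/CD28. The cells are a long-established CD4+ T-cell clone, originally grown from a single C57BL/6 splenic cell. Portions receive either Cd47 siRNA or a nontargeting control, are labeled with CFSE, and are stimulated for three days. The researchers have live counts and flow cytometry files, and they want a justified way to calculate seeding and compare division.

Plate equal live counts and compare CFSE dilution across all live singlets. This follows from considering which cells contribute to each measurement.

Start with seeding. If a well receives N live cells, of which a fraction p are T cells, it receives N × p T cells. To deliver a target number D, you therefore plate N = D / p.

Next consider the harvest. Let f be the fraction of live cells that are not T cells, and let T and C be the divided fractions of T cells and other cells. Each population contributes in proportion to its abundance, so the observed divided fraction is U = (1 − f) × T + f × C.

These terms matter for fresh spleen preparations made by pan-T negative selection. Immature NK cells lacking CD49b, CD11b and B220 escape cocktails that rely on those markers. CD47-deficient spleens contain more of them, and they divide more in culture, so p, f and C can all depend on genotype. Such preparations need CD3, CD4, CD8 and NK1.1 staining before and after culture.

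Here, every cell descends from one T cell, and CD47 was lowered in the dish. No spleen is being fractionated, and there are no developing NK cells to carry over. Thus p = 1 and f = 0 in both arms, giving N = D and U = T.

The ordinary procedure follows.

1. Confirm that surface CD47 is reduced over the assay period.
2. Label both arms identically, wash, and count viable cells.
3. Plate D cells per well, including unstimulated wells for each arm.
4. At harvest, gate live singlets and set the undivided boundary from the unstimulated wells.
5. Divide the number of CFSE-diluted events by the number of live singlets.
6. Compare that fraction between arms across independent transfections, paired by day, and report viability alongside it.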